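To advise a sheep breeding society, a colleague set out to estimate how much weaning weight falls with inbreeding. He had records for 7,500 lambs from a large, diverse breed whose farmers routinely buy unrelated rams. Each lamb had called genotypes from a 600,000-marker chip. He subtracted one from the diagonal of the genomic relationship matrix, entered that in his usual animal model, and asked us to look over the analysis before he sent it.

The routine use of unrelated rams stands out, because it leaves little variation in true inbreeding. Much of the variation in his frequency-based coefficient will be accidental homozygosity at common markers. If rare recessives cause the weight loss, this acts as measurement error, and farmers will be told that inbreeding costs less than it does.

He should substitute F_ROH, based on long runs of homozygosity, within which even untyped rare alleles are homozygous. Using quality-filtered, unpruned autosomal calls, he can start with PLINK runs of at least 1,500 kb and 50 SNPs, allowing one heterozygote per 50-SNP window. He should divide each lamb's summed length by the sheep autosomal length and refit the animal model. These thresholds come from human arrays and need revalidating, for example on simulated sheep genotypes with known shared segments.

The ratio var(F_ROH)/var(his coefficient) predicts roughly what fraction of the slope his original approach retains. Evidence is mixed, and harmful alleles can become common in livestock, so he should fit both measures together and see which carries the effect.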